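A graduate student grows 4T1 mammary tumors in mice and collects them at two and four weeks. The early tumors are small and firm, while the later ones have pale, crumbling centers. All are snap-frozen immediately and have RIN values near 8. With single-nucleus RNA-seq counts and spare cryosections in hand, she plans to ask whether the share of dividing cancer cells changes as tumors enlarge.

**Question 1. How could a routine 5% mitochondrial filter mislead her?**

The crumbling centers suggest necrosis. Tissue dying in the animal can yield mitochondria-rich nuclear profiles despite good RNA, and these can include proliferating cancer cells. She might delete over half of a late tumor and mistake the loss for a change with growth.

**Question 2. What should she do instead?**

After ambient correction, doublet removal and count floors, she should keep nuclei up to about 50%, calculated as 100 × mitochondrial UMIs / total UMIs. She then regresses out this percentage in SCTransform, clusters, and subclusters any mitochondria-rich group to inspect lineage, proliferation and copy number. Because that ceiling is only a precedent, she also counts each tumor's losses at 5%, 10% and 20%.

**Question 3. What would justify keeping those nuclei?**

Recognizable lineages and adequate counts help. Cleaved caspase-3 in her cryosections, or a sharply outlined mitochondria-rich area on a spatial expression map, is more persuasive because isolation cannot have produced it. She should discard unidentifiable low-complexity clusters and report the dividing fraction with and without the retained group.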